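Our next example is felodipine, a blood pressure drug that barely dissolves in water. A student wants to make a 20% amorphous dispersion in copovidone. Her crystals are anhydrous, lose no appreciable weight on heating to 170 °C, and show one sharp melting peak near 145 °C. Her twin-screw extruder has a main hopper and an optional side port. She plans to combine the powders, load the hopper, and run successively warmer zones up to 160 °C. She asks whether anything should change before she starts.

Feeding everything together is standard, and its weakness appears with hydrates that become briefly disordered as they dry. They can recrystallize before the polymer softens, so we add them separately to premelted, cooled carrier just ahead of strong kneading. But her crystals are anhydrous. They have no lattice water to lose, and thus no resulting disorder to waste. She should go ahead: blend the powders, feed the main hopper, knead at 160 °C so the drug melts into the polymer, and check the cooled strand for crystals under polarized light.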